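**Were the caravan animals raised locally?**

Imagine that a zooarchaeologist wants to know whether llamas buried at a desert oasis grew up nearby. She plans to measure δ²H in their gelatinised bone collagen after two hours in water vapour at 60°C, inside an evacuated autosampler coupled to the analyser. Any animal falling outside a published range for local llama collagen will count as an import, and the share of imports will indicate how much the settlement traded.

Her trade estimate depends on the correction for exchangeable hydrogen. Collagen of this kind, treated this way, shows roughly 5–10% exchange, well below the conventional 17–25%. Laboratories do not all obtain the same fraction, so she must check hers.

Suppose the local range is −55‰ to −25‰ and a llama's true value is −40‰. Ignoring fractionation, 6% exchange with −250‰ water gives a reading of −52.6‰. Correcting as though 20% had exchanged returns about −3‰, and a local animal becomes an import.

To prevent this, she equilibrates two aliquots of each extract with waters about 1000‰ apart and analyses them without exposure to air. Using a stated fractionation factor α, she calculates:

f = difference between aliquots / (α × difference between waters)

δcorrected = {δtotal − f[α(δwater + 1000) − 1000]} / (1 − f)

She also checks how the samples behind the published range were equilibrated and whether their fraction was measured. If it was assumed, she rebuilds the range from local reference bones by her own procedure before counting imports.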